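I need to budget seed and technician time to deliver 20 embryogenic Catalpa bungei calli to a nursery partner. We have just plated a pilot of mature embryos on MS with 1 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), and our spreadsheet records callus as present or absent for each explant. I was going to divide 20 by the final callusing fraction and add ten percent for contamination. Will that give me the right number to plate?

That would leave you well short. Your medium is likely to produce brown callus that dies, so its callusing fraction says little about deliverable cultures. Restart the pilot, record callus colors separately, and budget for three stages, with NAA (naphthaleneacetic acid) as the auxin.

1. MS with 1.5 mg/L BA and 0.2 mg/L NAA, in darkness, should give green, compact callus on a little over half the explants.

2. DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days, should turn nearly half of those yellow-green.

3. A return to MS, at 1.5 strength with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, should make about a sixth of those embryogenic.

Calculate explants needed as target ÷ (p1 × p2 × p3), where each p is a stage's success fraction. The product is roughly 0.04, so 20 calli require about 500 explants, or 550 with your contamination allowance, ignoring any division of callus. These rates may not hold for your genotype, so substitute your own before promising a delivery date.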